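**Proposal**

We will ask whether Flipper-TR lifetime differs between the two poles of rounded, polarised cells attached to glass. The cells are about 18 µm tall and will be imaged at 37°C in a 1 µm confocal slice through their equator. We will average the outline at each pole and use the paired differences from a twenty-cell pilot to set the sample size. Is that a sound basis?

**Review**

The pilot's effect size comes from an outline, where unresolved neighbours can contribute to a reading and mislead a power calculation. In bottom-plane images on glass, edges show an actin-independent rim of 1–2 µm, probably because rising free membrane mixes with adhered membrane, whose lifetime is about 0.25 ns shorter.

That requires both kinds of membrane to lie within the slice. This slice is about 9 µm above the coverslip and contains no adhered membrane, so both poles are measured on free membrane alone.

I support the plan as written. Calculate one difference per cell, estimate its variability from the pilot, and choose enough cells, spread across independent cultures, to detect the smallest difference of interest.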